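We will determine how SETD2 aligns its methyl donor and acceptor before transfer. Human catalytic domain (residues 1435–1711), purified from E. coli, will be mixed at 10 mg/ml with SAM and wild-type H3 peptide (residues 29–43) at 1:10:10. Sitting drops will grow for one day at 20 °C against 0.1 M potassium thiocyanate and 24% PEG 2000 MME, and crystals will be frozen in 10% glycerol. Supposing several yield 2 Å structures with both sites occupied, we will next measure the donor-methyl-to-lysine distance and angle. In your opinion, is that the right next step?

Before measuring anything, I need to ask what will actually occupy those sites. This mixture contains active enzyme, its methyl donor and a peptide with a reactive lysine, and nothing blocks transfer. At roughly 32 kDa, 10 mg/ml is about 0.3 mM enzyme, with about 3 mM each of SAM and peptide. Consuming the SAM takes only ten turnovers per enzyme. Even at a sluggish few per hour, much of it would react within the day. Product inhibition might slow the bulk reaction, but a bound SAM aligned with lysine needs only one turnover to lose its methyl.

I also consider spontaneous SAM breakdown, including any SAH already in the stock. That could contribute, but it should be minor beside catalysis over one day, so fresh SAM would not rescue the experiment.

The crystals will therefore most likely contain SAH, with peptide that is unmethylated, methylated or a mixture, since products can exchange. Both sites would still look occupied. Modelling SAM into that density would give me a distance and angle based on a methyl group that is absent or already on the lysine.

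So I would not make that measurement next. I'd first inspect omit maps at the sulfur and K36 nitrogen and check washed crystals by mass spectrometry, expecting an SAH complex. To approach the geometry before transfer, I'd crystallise SAM with an unreactive K36M or norleucine peptide, or the wild-type peptide with sinefungin, and report the resulting distance and angle as modelled from analogues.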